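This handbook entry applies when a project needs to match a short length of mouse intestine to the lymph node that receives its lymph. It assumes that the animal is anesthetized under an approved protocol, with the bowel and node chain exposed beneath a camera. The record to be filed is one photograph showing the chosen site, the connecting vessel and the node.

1. Select Chinese calligraphy ink (AMI works), because it stays confined and reaches nodes in seconds.
2. Refuse substitutes. India ink and graphite give deposits without visible drainage, and 2% Evans or Chicago blue spreads beyond the segment.
3. Test each new ink, as supplied, in the ileum, because the evidence is qualitative and limited to single brands. Require a compact deposit with a darkened vessel and node inside a minute.
4. While recording, deliver 10 µl subserosally at the study site. A small pocket shows that you avoided the lumen.
5. Photograph at one minute to document the route.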